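A biochemist would expect an enzyme that attaches biotin to nearby proteins to tag itself too. Yet unfused AirID shows no biotin band on a blot even when active. Self-tagging requires accessible lysines as well as catalysis, and AirID possibly lacks them. Any test with such a second requirement can miss a true positive.

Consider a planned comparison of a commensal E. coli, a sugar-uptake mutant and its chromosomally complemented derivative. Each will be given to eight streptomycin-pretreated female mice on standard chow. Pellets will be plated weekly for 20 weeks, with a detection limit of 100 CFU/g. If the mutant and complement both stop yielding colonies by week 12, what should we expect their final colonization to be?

The plan infers residence from something further downstream, and an inference of that sort fails whenever the downstream step does. Living in the gut corresponds to catalysis, and appearing in a pellet to self-tagging. Scoring blank plates as clearance would therefore risk exaggerating the mutant's defect and dismissing a successful rescue.

Both strains may well remain. Bacteria undetected in feces for 7 to 12 weeks can persist in gut contents, sometimes at 10 to 100 times the fecal limit, and a complement can match the wild type internally. The evidence covers one strain background and the cause is unknown, so the loads must be measured. Keep every mouse until week 20 and collect a last pellet. At necropsy, weigh, homogenize and selectively plate contents from the proximal small intestine, ileum, cecum and colon separately. Judge colonization and rescue by comparing the strains within each segment.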